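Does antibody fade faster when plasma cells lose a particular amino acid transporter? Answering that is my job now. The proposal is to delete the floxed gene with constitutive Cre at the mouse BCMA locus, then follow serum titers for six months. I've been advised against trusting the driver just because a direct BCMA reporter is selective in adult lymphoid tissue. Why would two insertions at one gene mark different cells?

The direct reporter shows recent expression, whereas excision is permanent and passes to every daughter cell. BCMA IRES-Cre switches on a sensitive lox-STOP-lox reporter throughout the mouse. The likely cause is a transcript pulse around the 4-cell to early 8-cell stage, although recombination around or after implantation, or a leaky allele, could also explain it.

That driver is untested on floxed genes, so I can assume neither restricted nor complete transporter deletion. I couldn't attribute falling titers to plasma cells.

For any replacement locus, I'd read RNA-seq stage by stage from oocyte through early post-implantation, since drivers that spare blastocysts can still label nearly everything later. I'd also need a reporter cross regardless, because transcript data miss allele leakiness.

At BCMA, the first thing to try is CreERT2 induced in adults, so that is what I'll propose. I'll examine lymphoid and unrelated organs in its first reporter litter, alongside uninduced and Cre-negative littermates. The titer experiment starts once I see induced labeling restricted to CD138-positive, TACI-positive cells and transporter deletion in those cells.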